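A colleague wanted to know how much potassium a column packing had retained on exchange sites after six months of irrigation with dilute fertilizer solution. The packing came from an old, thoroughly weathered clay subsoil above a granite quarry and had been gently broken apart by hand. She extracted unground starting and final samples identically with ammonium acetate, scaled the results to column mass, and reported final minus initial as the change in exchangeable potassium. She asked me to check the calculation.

Numbers like these arise when ammonium displaces potassium from exchange sites on clay and organic matter. The extract also collects anything else that dissolves readily. In freshly crushed rock, damaged surfaces and fines probably contribute a good deal, and that contribution fades with leaching. The starting yield is then too large a background, and subtracting it can turn a real gain into an apparent loss.

Her material, however, is an old clay subsoil that never passed through a crusher. Its initial yield represents an existing exchange pool, which is exactly what she needs to subtract. Her approach is right.

I would calculate each pool as (extract molarity − blank molarity) × extract volume in litres × column dry mass / subsample dry mass, making the routine allowance for potassium dissolved in retained pore water. Then I would take final minus initial for each column and report the mean with a confidence interval. A positive difference can be read as a gain in exchangeable potassium, just as she proposed.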